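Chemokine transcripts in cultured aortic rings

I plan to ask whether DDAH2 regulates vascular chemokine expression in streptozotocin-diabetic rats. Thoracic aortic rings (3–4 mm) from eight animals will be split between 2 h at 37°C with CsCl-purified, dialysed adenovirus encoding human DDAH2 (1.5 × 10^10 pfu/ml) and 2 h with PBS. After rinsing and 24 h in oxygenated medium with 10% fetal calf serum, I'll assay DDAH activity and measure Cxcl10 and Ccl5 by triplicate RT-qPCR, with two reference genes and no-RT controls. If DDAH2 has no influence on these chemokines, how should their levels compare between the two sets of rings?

Your two sets of rings differ in more than DDAH2, because only one meets adenovirus. Capsid entry and viral DNA trigger innate sensing in vascular cells and resident macrophages, activating NF-κB, IRF3 and type I interferon signalling. Cxcl10 and Ccl5 are among the characteristic outputs of that response, which needs neither viral replication nor a functional transgene.

The exposure is ample for this to matter. Even 100 µl of your suspension contains 1.5 × 10^9 pfu, against very roughly 10^5 to 10^6 cells in a ring. That is a nominal thousand or more infectious units per cell, with the endothelium and adventitia taking most of the uptake. CsCl purification and dialysis remove producer-cell debris and salt, but the particle itself is the stimulus. Rinsing won't remove internalised virus, and the response can readily persist at 24 h.

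Diabetes, cutting and culture in serum may also raise chemokines, but splitting each aorta shares those influences between the arms, and they are unlikely to saturate an antiviral response. The vector effect has no counterpart in the PBS arm, so it cannot cancel. Your reference genes and no-RT controls won't flag it, since the extra transcripts are real, and higher DDAH activity will only confirm that transduction worked.

Even if DDAH2 has no influence, you should therefore expect both transcripts to be higher in the virus-treated rings, plausibly by severalfold or more as a rough estimate. That could be mistaken for induction by DDAH2, or could conceal real suppression. Make the main comparison against an empty adenovirus or, better, one encoding catalytically inactive DDAH2 if enzyme activity is your question, with the same backbone, purification and particle dose and similar infectivity. Keep PBS to measure the vector effect. With no DDAH2 influence, the two virus arms should match, and both should exceed PBS.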